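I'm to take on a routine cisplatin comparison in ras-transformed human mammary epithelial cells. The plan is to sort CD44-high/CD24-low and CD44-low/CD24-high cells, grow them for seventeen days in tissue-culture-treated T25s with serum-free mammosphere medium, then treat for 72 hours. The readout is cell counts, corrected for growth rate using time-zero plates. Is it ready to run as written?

My first thought is that different division rates could masquerade as resistance, but the correction deals with that. I'm less comfortable with borrowing a medium from an enrichment method and expecting it to preserve things in a different vessel. If a method purifies by attrition, its success doesn't tell me that the remaining cells are stable.

Sphere culture does work largely by attrition, and the cells it removes are my comparison group. In T25s the survivors will also be attached. Under those conditions, stem-like cells can turn out epithelial CD44-low/CD24-high cells within two weeks while the sorted non-stem cells die. By day seventeen I could have one empty flask and one mixed one, whose cisplatin response I'd be recording as stem-like.

So it isn't ready. I'll switch both to DMEM:F12 (1:1) with 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone, where attached cells of both types can hold their phenotypes for about a month. With no known explanation and mixed results elsewhere, I need to see that for myself. I'll watch the stem-like flasks for epithelial islands and check CD44/CD24 against parental cells weekly and just before adding cisplatin.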